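Calcium precipitation is meant to tell a seaweed chemist how much alginate an extract contains. I've been reading that with mild extracts it collects other polysaccharides and assorted material too, so the dried pellet can greatly outweigh its alginate. Only analysing the composition gives a defensible yield.

Drug depletion assays have a comparable weakness. A greasy drug can disappear from liver microsomes without being metabolised, possibly by sticking to surfaces. Nobody knows why this loss differs between preparations, but it makes borrowed controls unsafe.

The mechanisms differ, yet each method awards an entire total to one claimant. Now for my own job.

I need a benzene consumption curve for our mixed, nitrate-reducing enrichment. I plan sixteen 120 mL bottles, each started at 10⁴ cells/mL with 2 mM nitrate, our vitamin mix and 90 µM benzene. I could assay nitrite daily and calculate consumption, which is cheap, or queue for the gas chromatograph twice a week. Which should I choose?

The calculation would give benzene sole credit for a product with several possible sources, so it should read high while degraders are quiet. Nitrite is my pellet, and respiration on other donors is the extra material. An uninoculated blank, like the borrowed control, wouldn't reproduce that. I would draw consumption where there was really a lag.

Could I just subtract the background? Here I need facts that the reading can't supply. Dilute enrichments can make about 0.5 mM nitrite before benzene falls, seemingly from additives such as vitamins. Accumulation then slows, to only about three nitrite per benzene on the limited evidence, so subtracting and dividing by 15 would understate later consumption.

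I'll queue for the chromatograph. I'll measure nitrate and nitrite in the same bottles, run uninoculated, benzene-free and vitamin-free controls, and build each bottle's curve from benzene itself.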